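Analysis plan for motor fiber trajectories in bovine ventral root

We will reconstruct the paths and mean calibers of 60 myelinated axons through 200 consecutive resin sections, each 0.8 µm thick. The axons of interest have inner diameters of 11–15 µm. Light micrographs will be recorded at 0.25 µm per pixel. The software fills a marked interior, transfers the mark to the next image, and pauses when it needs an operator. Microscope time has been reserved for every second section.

We will use every second section as scheduled. Skipping becomes a false economy when many traced axons are below about 4 µm. Their interiors are so narrow that minor wandering or misalignment displaces the seed, and failures per step grow faster than the image count falls. Our smallest target is 11 µm, or 44 pixels, across, so that vulnerable size class is absent.

1. We will photograph 100 sections at 1.6 µm spacing and align them. Images will remain in grayscale, since binarizing can open gaps in the myelin and let fills escape.
2. We will seed each axon near its center in the first image. We will confirm that each seed lies within its own sheath, because a pale gap among neighboring fibers can resemble an axon.
3. We will propagate all 60 axons, reseeding or outlining by hand whenever the program stops. Each stop will be logged.
4. We will estimate the correction workload as 60 axons × 100 images × the stops per axon per image observed in the opening stretch. Evidence on how much skipping large axons tolerate is limited, so this log will also check the choice on our own material. The intervening slides will be kept.
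5. We will inspect every path for sideways jumps and every area series for abrupt changes, expressed as percentages of that axon's mean. This catches errors that do not stop the program. Suspect segments will be compared with the micrographs and retraced where necessary.
6. We will convert inner areas to diameters with d = 2√(area/π) and average them for each axon. Paths will be built by joining the profile centers at 1.6 µm intervals.

The report will give each axon's path and mean caliber, together with the section spacing and the total number of manual corrections.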